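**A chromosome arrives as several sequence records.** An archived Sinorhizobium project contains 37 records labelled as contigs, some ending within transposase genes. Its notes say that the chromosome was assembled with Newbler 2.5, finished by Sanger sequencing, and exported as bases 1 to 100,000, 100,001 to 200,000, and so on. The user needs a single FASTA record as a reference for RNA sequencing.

The natural first move is to concatenate the records in order, and here that is correct.

Concatenation causes trouble with raw Newbler contigs, which may share hundreds of bases. A raw contig representing several transposase copies may also carry a tip from one particular locus, so joining it elsewhere calls for local alignment and trimming. These records, however, were cut at consecutive coordinates from a finished chromosome. They abut exactly, and a boundary inside a transposase merely shows where the count reached another 100,000.

Sort the records numerically by starting coordinate, since alphabetical sorting can put record 10 before record 2. Keep their orientation, remove the individual headers, and join the sequences under one header without spacers. Do not trim or merge similar-looking ends, because doing so would delete real bases.

Check that every record except the last contains 100,000 bases and that the combined length equals the final coordinate. The reference is then ready to index for read mapping.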